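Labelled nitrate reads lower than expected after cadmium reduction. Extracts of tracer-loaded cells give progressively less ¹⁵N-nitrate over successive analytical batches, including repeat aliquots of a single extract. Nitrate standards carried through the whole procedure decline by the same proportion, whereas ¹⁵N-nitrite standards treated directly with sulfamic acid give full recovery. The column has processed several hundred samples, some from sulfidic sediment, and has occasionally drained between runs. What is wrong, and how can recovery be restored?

The cadmium column has almost certainly lost reduction efficiency. Nitrate standards fall in step with the extracts, which argues against sample decay, while full nitrite recovery clears the sulfamic acid step and the isotope measurement. Sulfide poisons the surface by forming metal sulfides, and draining oxidises it and creates channels.

To confirm, pass equimolar nitrate and nitrite standards, say 20 µM, through the column and compare them with untreated nitrite by the Griess assay. Low yield from nitrate alone means under-reduction. If nitrite is also lost, suspect over-reduction, and check that the buffer is near pH 8.5 for ammonium chloride with EDTA and that the flow has not slowed.

To regenerate, unpack the granules, wash them with 6 M HCl in a fume hood, since hydrogen sulfide may be released, and rinse well. Swirl in 2% copper sulfate until the blue fades, repeating until brown colloidal copper appears. Rinse that away and repack under buffer, keeping the granules submerged. Condition with several bed volumes of roughly 100 µM buffered nitrate, flush until blanks are low, and adjust the flow, typically 7 to 10 mL/min for a standard gravity column. Aim for at least 95% conversion. If it stays below 90%, replace the cadmium or switch to vanadium(III) reduction, validated with your standards. Collect all washings as cadmium waste.

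In future, remove sulfide with zinc acetate and filtration, and ideally keep a separate column for sediments. Raising the outlet above the top of the bed stops it running dry. Run a nitrate and nitrite pair every ten or so samples, with a blank after highly enriched ones to catch carryover.

Earlier results can reasonably be corrected using each batch's own nitrate standard recovery. Your repeat aliquots provide the check, since they should agree after correction. Rerun retained extracts from batches where recovery was very low or drifted during the run.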